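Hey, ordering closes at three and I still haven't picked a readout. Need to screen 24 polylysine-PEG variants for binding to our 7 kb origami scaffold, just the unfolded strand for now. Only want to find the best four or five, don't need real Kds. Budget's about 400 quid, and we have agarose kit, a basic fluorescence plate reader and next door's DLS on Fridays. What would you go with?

I'd use dye exclusion on the plate reader, so order SYBR Gold and black, low-binding 96-well plates, which should fit your budget. Fluorescence falls as polymer coats the scaffold.

- Use 100 ng scaffold per 100 µl well in HEPES, pH 7.4, at your working salt concentration.
- Try amine-to-phosphate (N/P) ratios of 0.25, 0.5, 1, 2, 4 and 8 in duplicate, allowing four plates and 40 µg scaffold.
- Incubate for 30 minutes, add dye to 1× and read with fluorescein settings. Include DNA-only and polymer-only controls, both with dye.

Rank by the ratio that halves the signal, then confirm the best eight on 0.8% agarose, since binding doesn't always exclude dye. If several tie near N/P 1, add increasing NaCl and keep those that hold on longest. Save the DLS for checking your finalists for aggregation.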